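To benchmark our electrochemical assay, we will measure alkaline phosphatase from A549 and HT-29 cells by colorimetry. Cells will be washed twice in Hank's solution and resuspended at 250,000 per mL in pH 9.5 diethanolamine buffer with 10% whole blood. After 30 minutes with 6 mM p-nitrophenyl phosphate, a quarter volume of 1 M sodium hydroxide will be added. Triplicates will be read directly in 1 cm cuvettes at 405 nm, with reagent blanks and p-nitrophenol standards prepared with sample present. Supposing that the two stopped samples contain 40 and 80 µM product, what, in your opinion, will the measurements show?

Consider a p-nitrophenol molecule released at a cell's surface. At pH 9.5 it is already yellow phenolate, and it remains stable through the incubation and the hydroxide stop. With an absorption coefficient near 18,000 per molar per centimetre, 40 and 80 µM should contribute absorbances of about 0.72 and 1.44.

Its neighbours fare differently. Hydroxide lyses the red cells and converts their haemoglobin to alkaline haematin, which still absorbs strongly around 405 nm. Blood contains roughly 9 mM haem, leaving about 0.7 mM after both dilutions. At roughly 40,000 to 60,000 per molar per centimetre, that implies a nominal absorbance of 30 to 45, whereas most spectrophotometers fail near 3. The product is intact when measured, but virtually no light reaches the detector. Matched blanks and standards cannot help, because they are equally opaque.

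Some product also comes from plasma alkaline phosphatase. This could rival the cells' contribution, so it needs a blood-only incubation once the optical problem is solved.

Both samples will therefore read off scale, or give meaningless noise after blanking, with a flat standard curve and no twofold difference. Fiftyfold dilution would leave only about 0.014 and 0.029 of signal on a large background. The practical benchmark is to omit blood and run both methods on washed cells in buffer. If blood is essential, the cells should be spun out before adding hydroxide and the supernatant checked for haemolysis, since even 1% lysis adds roughly 0.4 absorbance units.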